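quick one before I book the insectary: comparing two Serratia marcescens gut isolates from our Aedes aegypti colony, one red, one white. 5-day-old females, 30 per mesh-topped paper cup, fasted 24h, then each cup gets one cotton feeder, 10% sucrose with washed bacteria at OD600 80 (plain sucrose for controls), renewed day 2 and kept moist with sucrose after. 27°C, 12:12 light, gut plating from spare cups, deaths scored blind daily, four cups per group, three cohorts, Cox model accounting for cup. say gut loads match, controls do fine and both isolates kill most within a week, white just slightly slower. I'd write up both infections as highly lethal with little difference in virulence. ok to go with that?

Consider what a female in each cup has to live on. She has fasted for a day, and one cotton feeder is her only source of sugar and water. Controls get clean sucrose, while treated females get a slurry at OD600 80, roughly tens of billions of cells per millilitre. We have therefore changed her food supply as well as infecting her.

Washing removes most spent medium, so carried-over toxins are a lesser worry. Healthy controls argue against the fast or the cups being lethal alone, and the design handles cup effects. None of that tells us whether the bacterial feeder can sustain a mosquito. Such a dense suspension may deter feeding or coat the cotton, and Serratia can ferment sucrose, depleting sugar and producing acids. Moistening the pad replaces some sugar but leaves the bacterial mass in place. Already fasted females that feed poorly could plausibly die within a week at 27°C.

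Do matching gut loads rescue the reading? They show that both isolates got in, but one small meal followed by bacterial growth could produce those counts without continued feeding. Serratia certainly can kill mosquitoes, so the deaths may be real infection deaths. However, sharing the feeder problem does not make the comparison between isolates safe. If starvation sets a similar deadline in both groups, it could hide a large virulence difference, and the white isolate's slight delay might only reflect palatability.

I would make one change before booking: offer the bacteria for a defined period, say 24 hours, then replace the feeders in every cup, controls included, with fresh cotton and clean sucrose. If the planned plating shows comparable persistent infection and both isolates still kill similarly, your wording is reasonable. I cannot say starvation would dominate, but I am fairly sure the present design risks mistaking it for virulence.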